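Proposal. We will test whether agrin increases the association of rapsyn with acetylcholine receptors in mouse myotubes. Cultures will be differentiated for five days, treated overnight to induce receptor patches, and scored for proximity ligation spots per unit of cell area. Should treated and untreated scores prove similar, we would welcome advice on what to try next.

Review. Your treatment packs together the things being counted, and a tight group tends to register as one large individual. Yeast that fail to separate after division do this in a cytometer, giving too few events, each too bright.

Receptor–rapsyn pairs within a patch might likewise share a spot, so you could dismiss a real increase. I only suspect this in muscle. With clustered STIM1 and Orai1, some labs see larger spots at an unchanged count and others see more spots, and merging remains conjecture.

I would try area and intensity next, and preferably build them into a pilot now. Amplify positive and negative controls for the agrin response together, use a common threshold, and neither split nor exclude large spots. Compare count, mean area and integrated intensity, then specify the most reproducible discriminator before the main experiment.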